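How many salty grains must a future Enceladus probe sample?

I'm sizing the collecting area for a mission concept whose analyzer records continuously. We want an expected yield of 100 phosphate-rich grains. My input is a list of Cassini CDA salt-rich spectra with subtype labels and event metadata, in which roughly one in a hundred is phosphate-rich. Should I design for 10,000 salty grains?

That is conservative, and you may need only around 4,000. CDA often began recording upon Na⁺ arrival, leaving that peak out. Such spectra still reveal chlorides and carbonates, but phosphate grains seem to miss the salt-rich list. A continuous recorder would keep the peak.

Confirm that your phosphate entries are overwhelmingly impact-triggered. Then compute their fraction p using impact-triggered entries for both counts, and plan for 100/p grains. Allow generous margin, since this reasoning rests on a handful of detections. You can check it by searching ion-triggered spectra outside the list for peaks at 125, 165 and 187 u.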